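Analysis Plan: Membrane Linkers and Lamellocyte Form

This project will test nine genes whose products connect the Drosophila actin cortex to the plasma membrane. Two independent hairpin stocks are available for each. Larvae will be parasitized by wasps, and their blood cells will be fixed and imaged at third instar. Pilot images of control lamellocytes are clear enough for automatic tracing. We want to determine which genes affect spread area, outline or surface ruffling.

**Genotypes.** All primary comparisons will use Tep4-Gal4 with UAS-Lifeact-GFP. This progenitor driver is also active in lamellocytes, where it exceeds atilla-Gal4. Relying on the weaker, later atilla-Gal4 would risk false negatives from residual protein.

**Batch acceptance.** Rac2 RNAi must yield stellate lamellocytes alongside normal luciferase controls. We will not judge batches by WAVE or Arp2/3 RNAi, since even successful depletion leaves this cell type looking normal.

**Outcomes.** We will exclude prepupae and measure Atilla-positive cells for area and circularity (4π × area / perimeter²). Dorsal ruffles will be counted separately because they can change without altering the edge. A hit requires agreement between both hairpins, with Atilla and GFP intensities unchanged.

**Negative results.** Where antibodies exist, we will require target staining to be largely absent from lamellocytes and retained in neighboring plasmatocytes. Other negatives will be reported as unresolved, because the driver's advantage is inferred from reporter intensity and its efficiency against our targets is unknown.

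**Follow-up.** Crosses yielding few lamellocytes will be repeated with msnF9-Gal4 to bypass possible progenitor effects.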